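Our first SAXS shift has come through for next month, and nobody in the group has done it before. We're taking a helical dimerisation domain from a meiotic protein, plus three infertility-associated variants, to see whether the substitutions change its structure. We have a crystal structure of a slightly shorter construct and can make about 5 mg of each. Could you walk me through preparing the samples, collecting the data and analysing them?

Use SEC-SAXS if available, because traces of aggregate can masquerade as a structural change. Ask your beamline contact now about columns, shipping and time per run.

Purify all four proteins identically, removing tags, and add the crystallised construct as a control if possible. A good buffer is 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM TCEP and 2% glycerol to limit radiation damage. Bring a litre, and test a thawed aliquot by SEC beforehand.

At the beamline, spin each sample and inject about 50 µL at 8 to 10 mg/mL onto a small Superdex 75 or 200 Increase, running wild type first and last. Repeat at a lower concentration to expose weakened dimerisation. If only batch mode is offered, measure 1, 2 and 4 mg/mL against the actual dialysis buffer.

In RAW or CHROMIXS, subtract buffer and average frames with steady Rg. Check Guinier linearity, keeping qRg below about 1.0 for a rod, then compare molecular mass, P(r) and dimensionless Kratky plots. Fit the crystal dimer with CRYSOL or FoXS after adding the missing residues, which otherwise cause a misfit.

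If it is an extended coiled coil, also check each sample's P(r) length and cross-sectional radius (from ln[qI(q)] against q²), since truncations or substitutions can rearrange helices. Two helices give roughly 8 to 9 Å, while a half-length dimer at 10 to 14 Å suggests chains folded back into a four-helix bundle.

Lower mass suggests dissociation, while a rising Kratky plot suggests unfolding. Believe differences only if they exceed those between wild-type repeats. Identical curves don't exclude local changes or destabilisation, so save some protein for CD melts.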